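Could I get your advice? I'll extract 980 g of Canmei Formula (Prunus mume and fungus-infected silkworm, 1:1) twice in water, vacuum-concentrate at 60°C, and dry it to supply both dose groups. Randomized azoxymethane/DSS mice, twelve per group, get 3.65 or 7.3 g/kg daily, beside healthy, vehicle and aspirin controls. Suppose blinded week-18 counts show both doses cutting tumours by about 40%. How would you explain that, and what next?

I'd take that as the formula reducing tumour formation in this model, provided the confidence intervals against vehicle exclude no effect. Randomization and blinded counting support that reading. Similar reductions could mean the benefit has already plateaued at 3.65 g/kg, although twelve mice per group could easily hide a modest dose difference, given how much tumour counts vary. Both doses come from one batch, so preparation differences wouldn't explain the pattern.

Next I'd repeat with a fresh, chemically fingerprinted batch, adding roughly 0.9 and 1.8 g/kg to find where protection fades. I'd also score colitis and start one group after the last DSS cycle, to separate reduced inflammatory injury from slower tumour growth.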